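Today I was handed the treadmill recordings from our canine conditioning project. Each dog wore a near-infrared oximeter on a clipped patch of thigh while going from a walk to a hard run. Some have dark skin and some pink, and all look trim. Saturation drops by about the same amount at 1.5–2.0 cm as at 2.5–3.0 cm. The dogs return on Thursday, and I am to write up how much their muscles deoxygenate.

Pigment should largely cancel in the amplitude slope, but millimeters of fat could blunt both pairs alike, so their agreement cannot reassure me. On Thursday I'll measure fat at each probe site. For each pair I'll fit walk-to-run fall = a + b × thickness, with a confidence interval. Negative b supports dilution unless sex or fitness explains it, while a flat slope among a few similar dogs settles nothing. I'll also compare total hemoglobin, since more at the longer pair suggests layering. The evidence is thin and human, so I won't borrow a correction.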